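An adult mouse's risk of death doubles at roughly regular intervals. A drug can lengthen that interval convincingly in one cohort and hardly at all in another, while extending life in both. Probably the fitted baseline risk and aging rate compensate for each other as husbandry alters death times.

Ketamine's effect on communication between brain regions is similarly unsettled. Scans cleaned by one procedure show mainly increases, while the same scans cleaned by another show mainly decreases, possibly because different artefacts survive. In each case, significance is judged with an influential circumstance frozen.

**Worked case**

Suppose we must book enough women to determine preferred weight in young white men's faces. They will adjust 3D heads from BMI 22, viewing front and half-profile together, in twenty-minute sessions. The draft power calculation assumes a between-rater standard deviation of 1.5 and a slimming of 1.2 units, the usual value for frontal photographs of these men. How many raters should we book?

The calculation imports an effect size from a different measuring procedure, and confidence earned under fixed conditions does not cover changing them. The photographs are our single cohort or single clean-up. If the slimming depends on them, the fifteen or so raters that the calculation suggests will find nothing, and we may wrongly blame bad luck.

It does depend on them, although the reason is unknown. Two-view 3D faces are set about 1.4 units heavier, near 22.1. Unlike the mouse case, a fresh cohort would reveal little, because changing raters moves the mean only 0.1 to 0.2.

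We should therefore plan for precision around an expected mean of 22. A 95% interval of ±0.3 needs about (1.96 × 1.5/0.3)², or 96 raters, if the assumed spread holds. Book about a hundred, and allow time for matched photograph and 3D blocks in random order. Estimate the paired difference, and test each format against 22 before considering any pooling.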